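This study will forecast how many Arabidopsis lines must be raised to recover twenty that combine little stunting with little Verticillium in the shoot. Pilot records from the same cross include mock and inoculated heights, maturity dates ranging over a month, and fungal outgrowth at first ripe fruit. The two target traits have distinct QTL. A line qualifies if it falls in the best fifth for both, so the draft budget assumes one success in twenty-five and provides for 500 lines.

Multiplying the two fractions assumes independence, which distinct QTL do not ensure. If slow lines are more stunted and less colonised, height retention will rise with colonisation. A correlation around 0.3 would roughly halve the yield of qualifying lines.

1. We will tabulate mock days to maturity (D), the ratio of inoculated to mock mean height (H), and percentage outgrowth (C).

2. Before fixing the budget, we will calculate the correlation expected through development, k = r(H,D) × r(C,D). Two negative factors make k positive.

3. We will assess any remaining association as [r(H,C) − k] / √[(1 − r(H,D)²)(1 − r(C,D)²)], without inferring causation.

4. We will simulate lines using the unadjusted H–C correlation, because selection acts on unadjusted scores. Twenty divided by the qualifying fraction gives the expected requirement, and bootstrapping pilot lines gives its uncertainty.

5. Because this pattern has little support across different crosses and conditions, we will use our own estimates and recheck them in a second season with shared reference lines.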